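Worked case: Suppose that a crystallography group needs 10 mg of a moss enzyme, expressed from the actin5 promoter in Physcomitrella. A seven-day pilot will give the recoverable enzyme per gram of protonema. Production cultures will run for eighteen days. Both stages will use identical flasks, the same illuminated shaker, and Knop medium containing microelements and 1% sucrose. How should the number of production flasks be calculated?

Scale-up often changes lighting and mixing, but identical vessels on the same shaker remove that concern.

The calculation does, however, carry a value measured at one age over to another. This works only if the value is stable under the conditions used. If the medium gradually changes what cells contain, the estimate is biased, and extra replicates merely make the wrong number more precise.

The value being carried over is enzyme per gram, and sucrose gives reason to doubt it. With 1% sucrose in the light, actin5-driven product can match sugar-free levels on day 7 and vanish by day 18. This is an empirical finding with no established mechanism. The pilot could thus promise ample material when no practical number of flasks would supply it.

The medium must be corrected before the arithmetic. Use Knop with microelements and 1 g/L MES at pH 5.5, with neither sucrose nor glucose, which likewise depletes product without improving growth. Run at least three pilot flasks untreated and three with 10 µM 1-naphthaleneacetic acid. Although auxin and sugar both induce caulonema, only auxin tends to raise product. Sample on days 7, 9, 14 and 18, multiplying recoverable enzyme per gram by fresh weight per flask, since auxin can reduce biomass. Divide 10 mg by the best yield per flask, round up, and schedule the harvest for that day.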